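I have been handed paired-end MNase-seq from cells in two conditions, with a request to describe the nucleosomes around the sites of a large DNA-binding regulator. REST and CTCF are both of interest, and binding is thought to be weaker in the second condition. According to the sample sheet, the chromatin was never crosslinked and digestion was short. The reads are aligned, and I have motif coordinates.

My first instinct is to call everything from 130 to 200 bp a nucleosome and look for factors below 100 bp. But in this sort of preparation, an occupied site can give fragments of around 122–137 bp, with a tail running longer. I could end up drawing the bound complex as a nucleosome, then reading a change in binding as remodelling.

Size selection is therefore my main decision. I will use 162–188 bp for the flanks, since a short digest leaves linker on many nucleosomes, and give 122–137 bp its own track. The 138–161 bp reads stay out of the flanking profile. Giving up 147 bp feels odd and costs depth, but that range is where the two signals can mix.

These numbers come from a single protocol and cell line, and other labs' findings are mixed, so I need to test them. In the more strongly bound condition, I will plot length against midpoint distance from the motif, then put my lower cutoff above where the central cluster fades while keeping the flanks. A whole-genome histogram would drown out these few sites.

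After confirming similar digestion, I will use the same windows throughout. For each class, I will count midpoints in 10 bp bins, smooth across three bins and divide by the regional mean. That tells me about positioning, not absolute occupancy.

Bound sites should show a short-fragment peak inside a gap between long-fragment arrays. I cannot call that gap nucleosome-free, since my cutoff could hide fragile nucleosomes, particularly at CTCF sites.

Next I will cluster sites on their central signal in the bound condition and draw both classes for those fixed groups in each condition, in case the average conceals subsets.

Before naming the particle or saying a factor has gone, I need factor ChIP in both conditions and H3 ChIP after light and heavier digestion. Central H3 that drops with digestion would suggest fragile nucleosomes. Arrays alone will not tell me what is bound.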